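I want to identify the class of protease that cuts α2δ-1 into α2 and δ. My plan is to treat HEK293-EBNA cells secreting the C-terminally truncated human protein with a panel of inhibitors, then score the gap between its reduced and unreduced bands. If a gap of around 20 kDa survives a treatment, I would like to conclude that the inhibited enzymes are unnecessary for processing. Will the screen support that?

It won't. This protein is mostly uncleaved without any inhibitor, and it still shows that gap. The cause of the faster migration is unknown, but the main species keeps δ. I could end up dismissing every protease with a readout that never measured cleavage.

I need to examine untreated material first. I'll heat samples equally with and without DTT, run a gel that retains 10–25 kDa products, and blot for δ or a C-terminal tag. I expect the signal to stay in the shifted band. A faint band near 25 kDa would probably be δ from a small cleaved fraction.

Then I'll incubate purified protein with and without 10 mM DTT in PBS overnight at 4 °C, desalt, and compare the two masses by linear-mode MALDI-TOF in sinapinic acid. They should essentially match. If blot and mass conflict, I'll first try reducing under denaturing conditions.

I'll hold the inhibitor order until I have an expression system whose main product loses its C-terminus and the corresponding mass on reduction.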